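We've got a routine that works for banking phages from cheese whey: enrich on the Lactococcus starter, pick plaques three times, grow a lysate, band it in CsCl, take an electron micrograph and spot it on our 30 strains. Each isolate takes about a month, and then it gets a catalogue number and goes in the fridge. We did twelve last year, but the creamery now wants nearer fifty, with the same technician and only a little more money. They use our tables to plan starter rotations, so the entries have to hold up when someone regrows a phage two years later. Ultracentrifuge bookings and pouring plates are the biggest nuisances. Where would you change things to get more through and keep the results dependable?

I'd drop routine CsCl and microscopy, since filtered lysate is enough for host range. Type isolates by multiplex PCR for the 936, c2 and P335 groups, and reserve imaging for oddities.

Work in batches of eight, keeping three purification rounds but streaking one plate per round. Screen all 30 strains in 96-well plates with phage-free controls, then confirm positives and strains destined for rotations by spotting dilutions on square plates. Look for individual plaques, because clearing alone can mislead.

For dependability, replace fridge-only storage with master aliquots in 15% glycerol at −80 °C. Freeze the hosts too, as subcultured lactococci lose plasmids that affect susceptibility. Always regrow from the master on the recorded host, and spend the extra money on sequencing to catch duplicates and verify regrown stocks. Assemble each master de novo before listing it as one phage, since lookalikes can survive picking and banding together, and regrowth could shift their combined host range. If two genomes appear, screen fresh plaques by genome-specific PCR, and list inseparable pairs as mixtures.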